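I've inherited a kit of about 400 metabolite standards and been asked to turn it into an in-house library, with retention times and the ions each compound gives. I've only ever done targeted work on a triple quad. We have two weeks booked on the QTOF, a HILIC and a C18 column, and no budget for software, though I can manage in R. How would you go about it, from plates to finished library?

I would run mixtures of about 20 compounds on both columns in both polarities, which is roughly 80 injections per pass.

1. Before your booking, tabulate well, name, formula, monoisotopic mass and InChIKey, using the form without salt or water. Assign pools in R, keeping isomers apart, along with pairs where one could fragment into the other, such as ATP and ADP.
2. Dissolve as the supplier directs and store aliquots at -80 °C. Dilute pools to about 1 and 10 µM, in mostly water for C18 and about 75% acetonitrile for HILIC.
3. Spend two days fixing the methods your real samples will use, since retention times depend on them.
4. Acquire full scans over m/z 50 to 1200, then MS/MS with inclusion lists at 10, 20 and 40 eV. Run a blank and a retention reference mix every ten injections.
5. Convert with MSConvert and use xcms, Spectra and MetaboCoreUtils to find common adducts, water losses and dimers within 10 ppm. Start centWave peak picking with prefilter = c(0, 0), since the default can keep the protonated ion but drop weaker adducts and fragments on TripleTOF data. Other QTOFs may be unaffected, so tighten it as far as a few standards keep the ions visible in their raw spectra. Accept peaks that coelute, grow with concentration and are absent from unrelated pools. Skyline is a free alternative that will feel familiar from triple quad work.
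6. Save retention times, ions and relative intensities as CSV, and spectra as MSP. Flag anything eluting in the void.

Process as you go, and reserve the last three days for rerunning missing or ambiguous compounds singly.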